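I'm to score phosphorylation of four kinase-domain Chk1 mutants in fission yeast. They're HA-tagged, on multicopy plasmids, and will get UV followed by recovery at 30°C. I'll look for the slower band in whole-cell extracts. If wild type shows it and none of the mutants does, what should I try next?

I'd be using the strongest responder to certify a test for weaker ones, which can be active and still fall short of its threshold. Chlamydia offers a warning: tryptophan withdrawal induces starvation markers without necessarily causing loss of downstream transcript, which probably needs harsher starvation. An easy positive can't validate a harder negative.

My weak point, though, is detection. Multicopy expression leaves a smaller proportion shifted, and these mutations could take it out of sight. I might write off four proteins that still get phosphorylated.

So no shift means unresolved, even with wild type behaving. Next I'll immunoprecipitate from about 10 mg of untreated and irradiated extracts, and blot for phospho-S345 and HA. Any repeatable induced band is a yes. Before recording "not detectable", I'll require a responding wild type, comparable recovery, and blank S345A and vector lanes.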